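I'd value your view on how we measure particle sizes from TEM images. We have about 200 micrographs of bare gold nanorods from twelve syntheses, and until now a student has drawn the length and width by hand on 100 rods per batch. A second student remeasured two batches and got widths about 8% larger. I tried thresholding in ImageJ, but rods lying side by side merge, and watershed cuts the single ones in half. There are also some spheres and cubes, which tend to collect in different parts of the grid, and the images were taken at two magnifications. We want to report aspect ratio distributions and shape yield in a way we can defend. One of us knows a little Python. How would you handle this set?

I'd use a short Python script that measures only isolated particles, and validate it by hand. The 8% gap probably reflects where each student places the edge, which a fixed rule makes consistent.

- Calibrate each image from its metadata, and compare one batch at both magnifications. Use the higher one for dimensions, ideally with 20 or more pixels across a rod.
- In scikit-image, flatten the background, smooth lightly and threshold halfway between particle and background intensity. Skip watershed.
- Reject objects touching the border, and clumps with solidity below about 0.9. Check numbered overlays, since parallel pairs can pass.
- Take length and width from the maximum and minimum Feret diameters, and calculate aspect ratio per rod, aiming for 300 per batch.
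- Have both students measure the same 50 rods blind, including touching ones, to check for bias.

Count shape yield separately, including clustered particles, using a stated rule such as aspect ratio above 1.5 for rods. Because shapes segregate on drying, you may need fresh images at preset positions across several grid squares. Report number yield with confidence intervals bootstrapped by image, and aspect ratio histograms with medians and interquartile ranges. Those medians should track the longitudinal plasmon peaks.

If too few rods are isolated, try Cellpose with some hand corrected outlines.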